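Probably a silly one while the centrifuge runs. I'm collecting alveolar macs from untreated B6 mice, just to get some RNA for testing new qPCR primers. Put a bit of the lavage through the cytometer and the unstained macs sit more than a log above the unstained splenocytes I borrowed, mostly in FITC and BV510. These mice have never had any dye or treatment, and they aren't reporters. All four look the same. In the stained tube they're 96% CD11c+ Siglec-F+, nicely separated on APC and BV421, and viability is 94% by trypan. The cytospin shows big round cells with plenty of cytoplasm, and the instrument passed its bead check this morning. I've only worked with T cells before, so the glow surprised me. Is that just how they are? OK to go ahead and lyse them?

Yes, that's just how they are, so go ahead and lyse them. Alveolar macrophages are among the most autofluorescent cells in the mouse, thanks to flavins and lipid-rich lysosomal contents, and a log or more above lymphocytes in FITC and BV510 is normal. Your markers, viability and cytospin all describe a good prep, and the glow won't affect qPCR.

- Remove the supernatant thoroughly and lyse straight away in 350 µl of RLT with 1% beta-mercaptoethanol, or your kit's equivalent. Homogenize well, and freeze at -80°C if you aren't extracting today.
- Expect a modest yield, since a naive mouse typically gives only a few hundred thousand cells at best. For primer testing, I'd pool all four and use a micro column, eluting in about 15 µl.
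- Include DNase treatment and a no-RT control, especially if any primers don't span an intron.
- If your targets are inducible, such as Il6 or Nos2, resting cells may give little signal, so try cDNA from stimulated macrophages before blaming the primers.

For future flow panels, keep using unstained macs to judge background, and put dim markers on red-laser fluorochromes such as APC, where the autofluorescence is lower.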